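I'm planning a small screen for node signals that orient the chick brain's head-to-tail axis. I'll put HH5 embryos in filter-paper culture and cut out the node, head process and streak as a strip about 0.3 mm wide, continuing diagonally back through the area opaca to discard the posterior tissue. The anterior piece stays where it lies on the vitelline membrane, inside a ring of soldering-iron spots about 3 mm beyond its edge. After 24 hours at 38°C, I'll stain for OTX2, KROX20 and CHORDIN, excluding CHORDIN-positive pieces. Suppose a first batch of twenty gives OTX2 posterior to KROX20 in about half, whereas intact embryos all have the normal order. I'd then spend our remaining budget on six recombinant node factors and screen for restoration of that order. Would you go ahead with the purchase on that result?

The purchase makes sense if the cells have changed their head-to-tail identities for lack of a node signal, so let's see whether the stain would show that. Leftover or regenerated organizer could muddy the result, but excluding CHORDIN-positive pieces largely deals with that, and it would hardly explain a reversal. General culture trouble is unlikely with normal intact embryos. Heat injury also seems a poor explanation with the spots 3 mm away.

Now consider what the piece is lying on. The vitelline membrane is a support, but it is also the surface on which the edge of the area opaca crawls, pulling the blastoderm taut. We have kept that edge at the front and sides, removed it behind, and opened the midline. An intact embryo is pulled evenly all round, whereas our piece has two free posterior flaps and an unbalanced pull. The burned spots may eventually stop the spreading, but they leave 3 mm of travel, which is more than the distance between prospective forebrain and hindbrain.

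The slit could therefore gape and the flaps swing outward and forward, carrying prospective KROX20 cells ahead of the OTX2 territory. We would score a reversal even though every cell had kept its expected identity. I can't say that this happens, but it would fit an effect in only half the pieces, and intact embryos cannot control for it. It also asks less of the biology, since the neural plate already has some regional bias by HH5, and losing a posteriorizing signal would more naturally reduce KROX20 than swap the domains. Worse, a factor that merely changed spreading or adhesion could score as a rescue.

So I would not buy on that result, and I am confident of that even though the cause would remain open. We should first run another batch with prospective forebrain and hindbrain marked in different fixable dyes, filming them before staining. If the marks trade places and keep their expected genes, we have tissue movement. If they keep their order and the identities swap, the screen becomes worth funding.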